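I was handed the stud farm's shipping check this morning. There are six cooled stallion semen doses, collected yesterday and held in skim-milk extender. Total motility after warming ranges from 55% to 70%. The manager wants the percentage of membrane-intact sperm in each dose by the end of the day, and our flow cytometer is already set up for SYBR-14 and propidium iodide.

I will stain the doses live and run the existing assay. My one question is whether the single-sperm gate will hold a fair sample of each dose.

It would not if these cells were in a capacitating medium with albumin, bicarbonate and calcium. There, moving sperm attach to each other and get excluded, so the dead make up too much of what is counted. I would then need a fixable dye, fixation and disaggregation before acquiring anything.

These doses are in milk-based extender, though, and have had no capacitating incubation. That cause of agglutination is absent, and the extra processing would cost time with no bias to remove.

So I will mix each dose gently, dilute an aliquot, add SYBR-14 and propidium iodide, and incubate in the dark as usual. After gating out debris, I will divide the green, propidium-negative sperm by all sperm counted. I expect values around or above motility, and I will put both figures for each dose on the manager's report this afternoon.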